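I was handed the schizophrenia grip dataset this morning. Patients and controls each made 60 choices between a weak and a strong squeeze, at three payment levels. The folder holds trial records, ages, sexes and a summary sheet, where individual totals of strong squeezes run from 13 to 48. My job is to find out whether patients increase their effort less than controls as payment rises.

Could pooling mislead me? It can when people who always choose hard are concentrated among patients, inflating low-reward effort and masking a high-reward deficit. I would then count them by group and report results with and without them. That imbalance varies between labs, so each sample needs checking.

Here, totals run from 13 to 48 out of 60, so nobody always chose hard or always chose easy. I'll fit the usual mixed logistic regression to everyone, with age, sex and participant intercepts and slopes, and interpret the group-by-payment interaction normally.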